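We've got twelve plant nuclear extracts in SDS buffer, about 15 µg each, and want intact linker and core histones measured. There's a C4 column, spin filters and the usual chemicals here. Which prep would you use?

I'd remove the SDS by urea washes on the spin filters, then run the intact proteins by C4 LC-MS. At 15 µg, solvent precipitation gives a barely visible pellet and can lose histones unevenly, particularly H1. The C4 column won't do the cleanup for you, since SDS spoils both separation and ionization.

- Use 0.5 mL regenerated cellulose filters with a 10 kDa cutoff, or the slower 3 kDa ones if H4 leaks through. Rinse them first.
- Dilute each extract to below about 0.1% SDS with fresh 8 M urea in 50 mM ammonium bicarbonate, loading in portions if needed. Spin at 14,000 g to about 50 µL, typically 15 to 20 minutes.
- Wash three or four times with 400 µL of urea buffer. Work at about 20 °C, because cold precipitates SDS and heat promotes carbamylation, whose +43 Da can be confused with acetylation or trimethylation.
- Wash three times with 50 mM ammonium bicarbonate and once with water, never spinning dry.
- Recover into a low-binding tube, rinse the membrane with 30 µL of 0.1% formic acid, and pool.

Inject about 0.3 to 1 µg on a capillary column, or several micrograms on a 1 to 2.1 mm column. Start with 15 to 55% acetonitrile in 0.1% formic acid over 60 minutes. H1 normally elutes before the core histones, so load at 5% acetonitrile and don't divert too long.

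First, try 15 µg of spare extract or commercial histones in the same buffer, comparing input, flow-through and recovered material on a gel. Adducts of +266 Da mean more urea washes are needed. Then process all twelve together and randomize the injections.

If filter recovery is poor, try 25% trichloroacetic acid (TCA) for 30 minutes on ice, then wash the pellet twice with cold acetone. Precipitating with acetone itself from basic SDS buffer can lose H1 and add +98 Da adducts. Recovery with TCA is less certain above about 0.1% SDS, so check that both H1 and H4 survive. If other proteins swamp the histones, add gel fractionation before the filters, allowing for plant H1 running well above the core histones.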